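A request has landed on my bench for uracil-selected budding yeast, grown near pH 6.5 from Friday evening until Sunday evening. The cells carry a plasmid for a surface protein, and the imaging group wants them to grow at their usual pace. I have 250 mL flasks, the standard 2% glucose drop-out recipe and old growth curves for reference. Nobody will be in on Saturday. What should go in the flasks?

With nobody here to add base, the medium has to balance itself. Our ammonium recipe would finish below pH 4. I'm tempted by strong citrate-phosphate, but I'm close to neutral, where roughly 35 mM already stalls the start of growth. Going entirely to urea risks a sluggish culture with rising pH.

Half of each by weight is the answer, since their pH effects mostly offset and growth holds up. One liter gets 2.5 g ammonium sulfate and 2.5 g urea, along with 20 g glucose, uracil drop-out powder and 1.7 g nitrogen base (the jar without ammonium sulfate or amino acids).

Then I only need 14.2 mL of disodium phosphate and 2.9 mL of citric acid, both 1 M. Those volumes are interpolated, so I'll adjust by meter. Urea is heat-sensitive, so I'll filter.

Ending around pH 6.0–6.2 would be reasonable. I can't assume our strain behaves like the few tested, so I'll rehearse midweek against an unbuffered flask, following growth and taking pH at 0, 24 and 48 hours. Extra lag means less buffer.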